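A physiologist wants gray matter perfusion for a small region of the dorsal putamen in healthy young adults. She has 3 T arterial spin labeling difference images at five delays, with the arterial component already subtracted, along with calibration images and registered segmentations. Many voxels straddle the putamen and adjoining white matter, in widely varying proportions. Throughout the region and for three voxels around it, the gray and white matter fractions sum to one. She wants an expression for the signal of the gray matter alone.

Write one term for each compartment actually present. Magnetization adds in proportion to volume, so voxel i, with fractions p and pure signals m, gives

ΔM_i = pGM_i·mGM + pWM_i·mWM + pCSF_i·mCSF,

where GM is gray matter, WM is white matter and CSF is cerebrospinal fluid.

Beside sulci and ventricles, the last term belongs in the fit by default. Labeled water persists in CSF, and ignoring it inflates cortical signal by about 10% and choroid plexus signal by about 30%. Its coefficient also collects arterial signal, so it does not measure exchange.

Here, however, pGM + pWM = 1 in every voxel entering the fit. Therefore pCSF = 0, the term vanishes, and the usual two-tissue regression is right. A column of zeros would only make the system singular.

Assume the pure signals are constant over a 5×5 in-plane kernel. Stack its differences into y and its rows [pGM_i, pWM_i] into the 25×2 matrix P. Minimizing ‖y − Pm‖² gives PᵀPm = Pᵀy, so

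m = (PᵀP)⁻¹Pᵀy.

The varying proportions make this solvable. Repeat at each delay, then fit the Buxton model to mGM and calibrate to obtain perfusion.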